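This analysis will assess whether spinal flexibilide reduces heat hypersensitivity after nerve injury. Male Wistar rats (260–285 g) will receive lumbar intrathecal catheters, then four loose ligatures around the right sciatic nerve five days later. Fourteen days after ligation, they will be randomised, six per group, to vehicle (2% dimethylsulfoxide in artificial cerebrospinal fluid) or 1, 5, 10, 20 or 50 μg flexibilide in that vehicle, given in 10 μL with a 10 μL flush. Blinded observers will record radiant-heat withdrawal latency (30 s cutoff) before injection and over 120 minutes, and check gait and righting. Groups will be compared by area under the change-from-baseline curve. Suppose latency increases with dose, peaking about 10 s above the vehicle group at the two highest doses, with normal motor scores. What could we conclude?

Following the dose from the tube, the first place you could lose it is the vehicle. Your top dose is 5 mg/mL, which is a lot for a lipophilic diterpene in 2% DMSO. Some could precipitate or stick to the syringe and catheter, although the flush should clear the dead volume of a typical fine catheter. Such losses would reduce delivery, so they would not create a dose-related benefit. They could, however, explain why 20 and 50 μg look alike, so check the dissolved concentration before interpreting that plateau.

The DMSO reaches the cord too, and at high concentrations it can alter nerve conduction. Here it amounts to 0.2 μL, diluted by the flush and cerebrospinal fluid, and every group gets the same amount. Any solvent effect appears in the vehicle curve and is removed by the comparison. To explain your result, it would have to contribute about 10 s only when flexibilide was present, and scale with the drug dose, which is implausible.

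Finally, the drug's action has to become a paw movement, so weakness or sedation could lengthen latency. Gait and righting can miss subtle impairment, but a deficit large enough to delay withdrawal by 10 s would probably be visible. Any readings at the 30 s cutoff would understate the effect and also flatten the top of the curve.

Provided the area-under-curve comparison supports the pattern, you could conclude that intrathecal flexibilide dose-dependently reduces heat hypersensitivity in nerve-injured male rats, by about 10 s over vehicle at peak, without detectable motor impairment. Report the doses as nominal, and don't assume the plateau is the drug's maximum efficacy. Whether it selectively reverses sensitization or also dulls normal heat sensation is a further question, which uninjured paws or sham animals would address.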